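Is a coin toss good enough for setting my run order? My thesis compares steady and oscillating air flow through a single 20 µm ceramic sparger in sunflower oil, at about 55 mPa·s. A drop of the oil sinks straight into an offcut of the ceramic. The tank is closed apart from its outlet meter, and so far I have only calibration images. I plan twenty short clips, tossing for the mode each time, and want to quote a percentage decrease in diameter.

Randomizing would bias this comparison. Record every steady clip before any oscillation reaches the sparger.

With a viscous, wetting liquid, reverse pulses seem to suck liquid into the pores and narrow them. Steady bubbles afterward can be smaller by a quarter or more, and this lingers for about half an hour or perhaps until the ceramic is dried. Most of your controls would be affected, and you could lose about half of the real difference.

Do this instead:

1. Install the sparger clean and dry. Focus and check for leaks on steady air, and shut the tank off from the line whenever you adjust the oscillator.
2. Wait for diameter to level off, then shoot all ten steady clips. Space them over as much time as the other ten will need, so their trend estimates drift.
3. Turn on oscillation and restore the same mean reading on the outlet meter. When size levels off again, shoot the other ten.
4. Calculate 100 × (1 − O/S), with S and O the steady and oscillatory number-mean diameters. Trust it only if S − O is clearly larger than the extrapolated drift.
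5. If you have time, go back to steady air and film periodically for an hour or more. Label these clips by elapsed time. Their mean P gives the carryover, 1 − P/S. Never add them to the baseline or use them for drift correction.
6. For an independent repeat, drain, degrease and dry the tank and sparger, and verify that the original baseline returns. Twenty clips from one fill are repeated measurements of one run.

The evidence is thin, and a sealed tank may exaggerate the effect, so run a separate fill on steady air throughout if you can. Also overlay your histograms, where carryover tends to resemble a mixture of the two modes. Count the sparger as recovered only when both mean and distribution are back within baseline scatter.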